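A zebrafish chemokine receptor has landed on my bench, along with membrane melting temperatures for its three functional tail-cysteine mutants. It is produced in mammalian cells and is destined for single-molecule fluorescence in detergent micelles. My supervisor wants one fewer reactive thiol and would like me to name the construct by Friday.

Ordinarily I would purify just the membrane winner, but extraction can flip the order. Palmitate loss may show its cost only in detergent, while the membrane loser may purify nearly as stable as wild type. I cannot predict whether that applies here, so I will purify all three plus wild type into our imaging detergent with matched additives. I will heat them near 40 °C and rank by the fraction of background-subtracted activity remaining. Tandem mass spectrometry of unreduced, unalkylated digests, searching for 238.23 Da added to cysteine, should show which residue to keep.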